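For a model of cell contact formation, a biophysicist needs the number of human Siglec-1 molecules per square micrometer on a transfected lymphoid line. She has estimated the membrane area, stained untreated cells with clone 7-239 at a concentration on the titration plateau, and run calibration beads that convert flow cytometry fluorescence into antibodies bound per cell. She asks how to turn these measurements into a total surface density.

Start with what the beads count. If a cell has N surface receptors, a fraction f is labeled, and each antibody occupies v receptors on average, then bound antibody is B = fN/v. For membrane area A:

Density = vB/(fA), with v between one and two for IgG.

The plateau does not establish f = 1. Sialic acids on the same membrane can shield Siglec-1 from 7-239, even though it binds in the nanomolar range, making the calculated density too low.

To test this, compare neuraminidase-treated and buffer-only cells, confirming reduced MAL-II staining. At constant v, the background-corrected signal ratio is R = (N′/N)(f′/f), where primes mark treated cells. One clone cannot separate those factors. Stain separate tubes with titrated 7D2, whose labeling depends little on sialylation although it also blocks ligands. Then R(7D2) approximates N′/N, and R(7-239)/R(7D2) indexes unmasking.

If 7D2 is nearly unchanged, use its bead-calibrated B to estimate density as vB/A. The index is no absolute correction, and complete labeling remains unproven. Evidence for this reference is thin, so check substantial 7D2 shifts by surface biotinylation and immunoblotting.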